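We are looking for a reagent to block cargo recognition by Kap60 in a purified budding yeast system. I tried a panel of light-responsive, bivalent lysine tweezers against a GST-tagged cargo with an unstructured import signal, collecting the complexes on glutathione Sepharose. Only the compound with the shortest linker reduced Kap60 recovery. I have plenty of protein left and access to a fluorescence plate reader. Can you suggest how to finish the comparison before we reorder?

Reordering now could mean abandoning better inhibitors, because such tweezers can stick to Sepharose and look inactive. Compare them by anisotropy in solution. Preincubate 50 nM Cy5-labelled signal peptide with each compound at a common soluble concentration, near 20 µM. Add Kap60 afterwards, as tight complexes may resist displacement, and titrate it while holding peptide and compound constant. Fit a quadratic binding curve and divide each apparent KD by the solvent value. Reorder the compound with the largest reproducible shift, treating unresolved ones as tied. This is little tested across proteins, so check for optical artefacts and aggregation.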